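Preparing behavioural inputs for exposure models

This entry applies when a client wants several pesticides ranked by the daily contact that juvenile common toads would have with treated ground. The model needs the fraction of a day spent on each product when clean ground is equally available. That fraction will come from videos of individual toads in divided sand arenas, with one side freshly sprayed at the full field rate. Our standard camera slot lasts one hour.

1. Book about 24 hours per animal, with infrared at night. Avoided products draw roughly half of the first hour but typically a quarter or less of the day. Scaling up one slot could overstate their contact time twofold or more and hide differences between products.

2. Run untreated arenas first, because side bias would distort the inputs.

3. Score every 15 or 60 minutes to save labour. Group means stay within about one percentage point of continuous tracking, although borderline effects can lose significance.

4. Calculate each toad's occupancy as 100 × treated time / (treated time + clean time), omitting the boundary strip, where the side is ambiguous.

5. Test against 50% using Wilcoxon signed-rank tests with false discovery rate control. Some formulations show no avoidance even over a day, so it cannot be assumed.

6. Exclude short null results from the model, because their confidence intervals don't bound later avoidance. Build the ranking from full-day mean occupancy divided by 100, and show the variation among animals.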